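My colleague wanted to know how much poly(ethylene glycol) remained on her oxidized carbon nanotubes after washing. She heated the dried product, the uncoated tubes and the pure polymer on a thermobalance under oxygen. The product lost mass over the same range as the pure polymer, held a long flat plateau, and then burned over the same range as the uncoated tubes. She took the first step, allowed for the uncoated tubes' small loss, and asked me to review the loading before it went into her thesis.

Her approach is sound. What I look for in this calculation is any sign that the coating has made the tubes burn early. That seems to happen with polyamine coatings on oxidized carbon nanotubes, where the two losses merge and tube carbon is credited to the polymer. Separate controls cannot correct it, and the loading then has to come from another measurement, such as a nitrogen balance.

Here the coated material itself shows two resolved steps. Its mass stops falling once the polymer has gone, and its tubes burn at their usual temperature. The first step can therefore be assigned to the coating, with the ordinary blank correction. Nitrogen analysis would tell her nothing anyway, because this polymer contains none.

I recommended keeping the calculation. She should read all three dry-basis losses at one temperature in the middle of the plateau, subtract the uncoated tubes' loss from both the product's and the polymer's, and divide the first difference by the second. Multiplying by 100 gives the weight percentage, which she can report with the curves and replicate scatter.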